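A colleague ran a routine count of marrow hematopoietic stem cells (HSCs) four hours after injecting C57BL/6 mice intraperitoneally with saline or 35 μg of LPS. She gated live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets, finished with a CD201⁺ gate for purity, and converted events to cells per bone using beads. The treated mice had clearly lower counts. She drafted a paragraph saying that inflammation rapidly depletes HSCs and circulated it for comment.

CD201 expression on HSCs drops sharply within four hours of LPS, while the conventionally defined population stays about the same size. Her last gate therefore mixes marker loss into the cell count. It multiplies the treated-to-control ratio by the CD201⁺ fraction in treated HSCs divided by that in controls. If the fraction halves, half the cells appear to vanish.

She can repair this with her existing files. She should stop at Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ and calculate cells per bone as (HSC events ÷ bead events) × beads added ÷ fraction of marrow stained. CD201 intensity, percentage positive and both subset counts belong in a separate panel, with positivity set by a fluorescence-minus-one control.

If CD201⁻ cells rise as CD201⁺ cells fall and the total holds, the paragraph should describe a phenotype change. If the total moves along with Sca-1 or c-Kit intensity, she should compare counts with and without Sca-1, because evidence for the gate's stability is limited. Adding a 24-hour group would test for the expected return of CD201.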